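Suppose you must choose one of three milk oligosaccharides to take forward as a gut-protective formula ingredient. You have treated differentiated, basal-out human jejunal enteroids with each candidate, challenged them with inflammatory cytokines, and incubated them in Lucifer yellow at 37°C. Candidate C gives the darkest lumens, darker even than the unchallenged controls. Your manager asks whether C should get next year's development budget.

You might be funding the worst candidate. Healthy enteroids like these can pump the dye inward, probably through BCRP, so darkness may mean leakage or weak transport. Rank by retention instead. Preload with 100 µM dye for about 30 minutes at 37°C, then follow the lumen-to-bath ratio, relative to its starting value, for 90 minutes. Add EDTA in excess of divalent cations and look for a sharp fall. Favor the candidate whose enteroids load, hold and release. Laboratories disagree about this accumulation, so check it in your unchallenged controls first.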